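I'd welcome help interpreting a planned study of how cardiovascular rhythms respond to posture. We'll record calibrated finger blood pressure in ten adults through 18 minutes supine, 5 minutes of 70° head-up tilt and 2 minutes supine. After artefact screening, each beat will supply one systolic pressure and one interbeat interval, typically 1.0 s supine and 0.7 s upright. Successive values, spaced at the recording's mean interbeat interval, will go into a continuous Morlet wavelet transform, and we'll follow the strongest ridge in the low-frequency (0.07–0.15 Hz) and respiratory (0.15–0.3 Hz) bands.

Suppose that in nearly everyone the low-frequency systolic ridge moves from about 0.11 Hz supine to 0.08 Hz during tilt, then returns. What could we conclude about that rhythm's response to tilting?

The first thing to check is the time axis, because you give every beat the same duration although upright beats arrive faster. That stretches the tilt segment and makes its oscillations look slower. The apparent frequency equals the true frequency multiplied by the local interval divided by the mean interval.

Twenty supine minutes supply about 1,200 beats and five tilted minutes about 430, so the mean interval is roughly 0.92 s. A constant 0.10 Hz rhythm would therefore appear at about 0.109 Hz supine and 0.076 Hz upright, which is essentially your whole shift. It would appear in everyone whose heart rate rose similarly, and reverse on lying down, so consistency and recovery offer no reassurance.

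Place each systolic value at its actual beat time, interpolate onto a uniform grid, say 4 Hz, and repeat the transform for both bands, since the respiratory ridge is distorted too.

Your result would give no evidence that tilt slows the rhythm. Corrected, it suggests a frequency staying near 0.10 Hz in both postures.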